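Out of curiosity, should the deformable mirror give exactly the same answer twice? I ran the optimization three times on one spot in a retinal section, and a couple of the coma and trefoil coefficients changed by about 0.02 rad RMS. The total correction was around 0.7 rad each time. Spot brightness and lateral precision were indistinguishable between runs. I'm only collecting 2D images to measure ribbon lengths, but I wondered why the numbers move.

No, small differences are expected, and yours sound like a healthy optimization. The algorithm estimates each coefficient from noisy images, and photon noise, blinking, bleaching and slight drift change those images between runs. Mirror hysteresis can add a little too. Near the optimum, image quality hardly changes with mirror shape, so each run settles at a slightly different point on a nearly flat peak.

For scale, the fractional loss of peak intensity is roughly the square of the residual RMS phase error in radians. An error of 0.02 rad costs about 0.04%, and two such modes together cost less than 0.1%. By comparison, leaving the whole 0.7 rad uncorrected would cost around 40%. You are getting essentially all the benefit each time, as your matching brightness and precision confirm.

Use any of the three corrections and carry on imaging. I would only rerun it when you change section, move appreciably in depth, or see the spots become dimmer or lopsided. Saving today's shape gives you a good starting point for the next section.

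For ribbon lengths, orientation matters much more than this scatter. A ribbon tilted 30 degrees out of the image plane looks about 13% shorter in 2D, so use a consistent rule for selecting ribbons that lie flat and stay in focus from end to end.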